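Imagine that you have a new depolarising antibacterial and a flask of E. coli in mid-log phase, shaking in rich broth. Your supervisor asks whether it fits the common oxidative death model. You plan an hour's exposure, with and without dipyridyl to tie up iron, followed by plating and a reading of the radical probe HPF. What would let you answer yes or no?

A hasty "no rescue, so no radicals" could dismiss something you never suppressed. Dipyridyl, which doesn't kill by itself, actually increases HPF signal, DNA damage and death in an aerobic E. coli strain given membrane-active SM10. Different labs and compounds give different answers, so check yours. Unless the signal returns to baseline, failed rescue decides nothing.

Then leave out the chelator and compare cultures with and without oxygen. If killing persists with little signal, under conditions where a strict aerobe cannot grow, tell your supervisor that reactive oxygen isn't required.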